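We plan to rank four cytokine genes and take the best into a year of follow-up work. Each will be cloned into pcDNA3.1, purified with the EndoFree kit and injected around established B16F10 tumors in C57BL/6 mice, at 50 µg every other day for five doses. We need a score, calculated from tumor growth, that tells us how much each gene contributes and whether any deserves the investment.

Start with what sets a tumor's growth rate. Let g be the slope of log volume against time under PBS. An injection lowers it by b, the effect of the plasmid preparation, and by t, the additional effect of the gene. As a working approximation:

- PBS tumors grow at g.
- Empty-vector tumors grow at g − b.
- Construct tumors grow at g − b − t.

Scoring against PBS therefore gives b + t, and here b is not zero. Empty EndoFree pcDNA3.1 slows these tumors on this schedule, even when it tests below 0.1 EU/ml for endotoxin. A useless gene could earn a year of work.

The score you need is **t = empty-vector growth rate − construct growth rate**. The subtraction requires similar b in both groups, so all five plasmids must be prepared identically. It also helps to keep b small, and vector further extracted with Triton X-114 has minimal activity. Using endotoxin-free solutions:

1. Equilibrate the detergent with ten volumes of TE, pH 8.0, for six hours at 4°C and overnight at 37°C. Keep the lower layer, and complete three rounds.
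2. Dilute each plasmid to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M.
3. Vortex with 0.03 volumes of detergent and ice for 15 minutes.
4. Warm for ten minutes at 37°C, then spin at 400 × g for two minutes at room temperature.
5. Collect the upper phase, and perform steps 3 to 5 twice more.
6. Precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol, redissolve in TE and dilute in PBS.

The detergent may remove a co-purified immunostimulant, but the score does not depend on that unproven explanation. Keep a PBS group to estimate b, report each t with its confidence interval, and advance only a gene that beats extracted empty vector.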